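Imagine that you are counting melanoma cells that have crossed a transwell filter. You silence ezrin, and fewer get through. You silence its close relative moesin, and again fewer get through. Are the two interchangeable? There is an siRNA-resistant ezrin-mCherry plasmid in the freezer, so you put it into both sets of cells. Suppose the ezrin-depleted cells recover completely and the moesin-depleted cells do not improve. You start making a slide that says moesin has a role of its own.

Hold that slide until you have tried ezrin with nothing attached. I know the fusion rescued its own knockdown. But a protein hampered by a tag can have enough function for its own job and too little to cover for a relative, in the very same assay.

So build siRNA-resistant, untagged ezrin and moesin, with mCherry made separately from the same vector. Give each knockdown empty vector, ezrin, moesin or your old fusion. Blot for expression, because a low dose could masquerade as a tag effect. Then compare each group with unrescued and control cells.

If plain ezrin corrects moesin depletion, your slide was backwards: ezrin can substitute at that dose. If it is well expressed and rescues its own knockdown, yet fails where moesin succeeds, your slide has support. Either verdict covers only that direction and that readout.

We have too little evidence to say how often tags mislead this way, and often they make no difference. A fusion that rescues has shown substitution. It is the failure that you must repeat.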